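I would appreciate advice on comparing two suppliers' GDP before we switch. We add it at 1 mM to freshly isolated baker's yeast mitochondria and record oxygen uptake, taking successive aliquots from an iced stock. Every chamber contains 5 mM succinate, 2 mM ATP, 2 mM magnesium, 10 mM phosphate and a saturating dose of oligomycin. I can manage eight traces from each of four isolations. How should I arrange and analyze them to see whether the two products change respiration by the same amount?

Most people would balance the order of the two products and average all the traces, and that is the right approach here.

It would be misleading if GDP were stimulating phosphorylating respiration through the ADP made by nucleoside diphosphate kinase. Under those conditions, a fresh preparation can respond about 2.3-fold once and about 1.25-fold thereafter, so the first trace must be reported separately and a plateau confirmed. Your chambers all contain oligomycin, however. With ATP synthase blocked, that stimulation cannot occur, and you have no reason to set the first trace aside.

1. Decide beforehand how large a difference between suppliers would matter to your work.
2. Match the two stocks for concentration, pH and addition volume, and use the same amount of mitochondrial protein throughout.
3. Run each isolation as A, B, B, A, B, A, A, B, swapping the letters for two of the four isolations. This balances ordinary slow aging. Note the start times.
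4. Add ATP before succinate, wait for a steady baseline, and then add GDP. Measure slopes over matching windows, and wash the chamber between runs.
5. Calculate each percentage change as 100 × (rate after GDP − baseline) / baseline. Expect no stimulation. With phosphorylation blocked, GDP can instead lower respiration by roughly 10–15%.
6. Include every technically sound trace, starting with the first. Exclude runs only for faults defined in advance, such as a bubble or a stalled stirrer.
7. Average the four traces for each supplier within each isolation, and subtract one mean from the other. Report the mean of these four differences with its 95% confidence interval, which is the mean ± 3.18 × their standard deviation / 2.

If the whole interval lies within your chosen margin, you can switch suppliers for this assay. If it is too wide to decide, plan a larger comparison using the scatter you observed.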